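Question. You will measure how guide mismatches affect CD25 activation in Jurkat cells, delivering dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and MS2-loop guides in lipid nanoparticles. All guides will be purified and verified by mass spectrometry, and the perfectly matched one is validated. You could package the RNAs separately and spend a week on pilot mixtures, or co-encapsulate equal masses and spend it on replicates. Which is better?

Model answer. Uneven synthesis could masquerade as a mismatch effect, but purification and verification take care of that.

The real difficulty is that variants are being compared in a system where one part may be in great excess. Under those conditions output can stop depending on the quality of the variant, and differences shrink. Two overexpressed proteins of unequal potency can drive a reporter equally by the next day, for instance, probably because both have saturated it.

Here the variants are guides, and the excess is MPH. Its effect is to raise the floor: it can activate a promoter without any targeting guide, possibly by acting freely once the MS2 loops fill. Equal masses give over 100 times the proportion that suits T cell lines. Even a guide that no longer binds could appear active, so mismatch tolerance would be overestimated in every replicate.

Choose separate packaging, because MPH needs its own titration and diluting a fixed mixture preserves the imbalance. Begin at 80 ng dCas9-VP64, 0.6 ng MPH and 100 ng guide per 100,000 cells. Change only MPH, covering 0.1 to 100 ng and zero, and compare the perfect guide with a scrambled MS2-loop guide throughout. Select the lowest dose giving almost the full difference, with scrambled cells near untreated levels. Test the mismatches there, subtracting the scrambled percentage from each.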